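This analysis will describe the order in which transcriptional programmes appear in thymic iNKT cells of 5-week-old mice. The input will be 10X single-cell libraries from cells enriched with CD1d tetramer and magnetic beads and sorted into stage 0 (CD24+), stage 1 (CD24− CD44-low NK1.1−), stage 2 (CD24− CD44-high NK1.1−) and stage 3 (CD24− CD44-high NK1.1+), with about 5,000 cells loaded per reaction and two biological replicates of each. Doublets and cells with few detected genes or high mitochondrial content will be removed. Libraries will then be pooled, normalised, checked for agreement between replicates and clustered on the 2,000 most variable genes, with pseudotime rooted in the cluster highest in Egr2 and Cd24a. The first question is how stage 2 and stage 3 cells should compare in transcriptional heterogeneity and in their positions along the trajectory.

One concern is that sorting into stages could omit intermediates or impose structure. Your gates cover nearly all the usual developmental range, though, and clustering uses transcripts rather than sort labels. Narrow gates could thin the transitions, but would not create distinct effector programmes within one gate. Equal loading does overrepresent rare stages, so density along the trajectory will not reflect abundance or time spent there. Library effects are also possible, but the replicate check addresses them, and they should be small beside the differences between effector lineages.

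The biology of the gates matters more. The CD44-high NK1.1− gate contains NKT2 cells, NKT17 cells and cells heading towards NKT1, whereas NK1.1 selects mostly NKT1 cells.

Assuming an NK1.1-expressing strain such as C57BL/6, I would expect stage 2 to be clearly more heterogeneous, splitting into Zbtb16-high, Il4-expressing cells, Rorc-expressing cells, emerging Tbx21-positive cells and probably a cycling group. Stage 3 should be more uniform, dominated by Tbx21, Il2rb and NK receptor genes. Stage 2 should span intermediate positions and the ends of the NKT2 and NKT17 branches, with stage 3 concentrated at the late end of the NKT1 branch. Allow the trajectory to branch, since many stage 2 cells are already differentiated.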